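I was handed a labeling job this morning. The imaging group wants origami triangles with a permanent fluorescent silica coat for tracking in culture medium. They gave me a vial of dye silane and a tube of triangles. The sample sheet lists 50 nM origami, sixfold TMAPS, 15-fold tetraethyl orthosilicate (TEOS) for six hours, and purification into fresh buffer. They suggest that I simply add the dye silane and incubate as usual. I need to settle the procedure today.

I should add the dye silane to these triangles, just as they suggest.

Pairing TEOS with a bulky functional silane causes trouble when both are reacting in the same tube. TEOS probably builds its network first, so it can set the coating's behavior even as the minor ingredient. That is why a blend rich in the disulfide silane BTDS can still resist glutathione, and why a degradable shell calls for dropping TEOS and using more BTDS for longer.

This sheet lists a purification after coating. The free TEOS is gone, so the dye has no competitor. The permanent network already on the triangles is also exactly what the imaging group wants. I have no reason to reformulate, and my steps are the ordinary ones.

1. I will set aside some unlabeled triangles as a reference.
2. I will take a DNA-free tube through the same coating and purification, since fluorescent silica aggregates can pass for coated origami.
3. I will calculate moles of dye silane as origami concentration × volume × nucleobases per triangle × the group's usual molar excess, using the concentration measured after purification.
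4. I will add that amount to both tubes and incubate them in the dark for three days. Cutting this short risks a coat that sheds dye in medium.
5. I will remove free dye and run a gel, looking for a fluorescent origami band that is missing from the DNA-free lane.
6. I will put labeled, unlabeled and bare triangles in magnesium-free Tris-acetate-EDTA for at least three hours. Only the bare ones should look broken by electron microscopy.
7. I will incubate a labeled portion in culture medium for the length of the planned imaging and see whether the dye stays attached.

These coatings have not behaved alike in every lab, so anyone using these notes should repeat those checks on their own batch. I can start today.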